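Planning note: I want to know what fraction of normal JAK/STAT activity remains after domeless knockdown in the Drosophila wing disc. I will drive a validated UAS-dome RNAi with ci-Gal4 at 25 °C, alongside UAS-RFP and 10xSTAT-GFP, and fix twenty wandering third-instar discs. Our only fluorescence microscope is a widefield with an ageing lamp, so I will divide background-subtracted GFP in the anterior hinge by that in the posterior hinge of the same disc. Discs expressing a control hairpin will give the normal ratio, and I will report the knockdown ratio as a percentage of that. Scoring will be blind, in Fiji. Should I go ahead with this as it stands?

The calculation gives residual activity if GFP follows signalling, the optics treat both compartments alike, and the posterior hinge remains normal when the anterior loses Domeless.

The first two conditions are reasonably met. GFP is stable, but ci-Gal4 acts from early development, leaving days for earlier protein to be diluted. Lamp ageing cancels within an image, and the control hairpin accounts for the natural difference between anterior and posterior. Widefield haze can raise the anterior signal somewhat, but chiefly close to bright posterior tissue.

The third condition is weaker. The RNAi is confined to the anterior, but its consequences need not be. Domeless binds and internalises the secreted Unpaired ligands, so removing it from over half the disc removes a ligand sink. Unpaired made in the anterior hinge could then spread into posterior cells, whose receptors are intact, and raise their reporter level. Disturbed hinge growth could also induce further ligand through stress signalling. As an illustration, if anterior activity fell to 30% of normal while posterior activity rose by half, the reported figure would be 20%. The control discs would not correct this, because their sink is intact, and blind scoring would not reveal it. The size of any such rise is a guess, but it enters the requested number directly.

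The ageing lamp does not prevent a check. Its decline takes place over weeks, and short-term fluctuations should average out across twenty discs if the genotypes are alternated.

The crosses can go ahead, but the posterior should not be accepted as a reference untested, since that risks overstating the knockdown. Both genotypes should be fixed together and imaged alternately in one session at identical settings, and their posterior intensities compared, measured away from the RFP boundary. If these agree, the planned ratio stands. If they differ, the figure to report is anterior GFP in knockdown discs as a percentage of anterior GFP in controls.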